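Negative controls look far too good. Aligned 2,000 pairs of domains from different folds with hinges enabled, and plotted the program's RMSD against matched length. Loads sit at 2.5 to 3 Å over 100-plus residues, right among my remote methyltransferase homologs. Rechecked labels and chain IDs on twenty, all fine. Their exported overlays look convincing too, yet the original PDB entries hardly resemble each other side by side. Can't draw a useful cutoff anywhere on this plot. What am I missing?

The program is almost certainly reporting RMSD after bending one structure onto the other. Each hinge lets another fragment rotate and translate independently, and a few helices or hairpins from unrelated folds can easily fit to 3 Å that way. The exported overlays probably contain those rearranged coordinates, which explains why they look convincing when the originals don't.

To confirm, take your twenty checked pairs and superpose the original coordinates as single rigid bodies, using the same matched residues with outlier rejection off. I'd expect the RMSDs to jump, often beyond 8 Å. Also superpose each exported chain onto its own PDB entry. Anything appreciably above zero means it has been deformed.

Then refit all controls and homologs that way and replot rigid RMSD against length. This keeps the flexible residue matches while exposing wrong overall arrangements. Draw a sloping cutoff that allows longer matches more RMSD. Limiting or penalizing hinges is no substitute, since the bent RMSD still flatters negatives.

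For an independent check, rerun both sets with hinges disabled, or with TM-align. Use TM-score, keeping the values normalized by each domain's length so that a small fragment match can't flatter a large domain. Above about 0.5 usually indicates the same fold, but set your cutoff from the controls. With 2,000 negatives, the 99th percentile rests on about twenty pairs, which is adequate for a 1% false positive rate but too few to calibrate a large database search. Check either cutoff on superfamilies you haven't used for tuning.

If rigid scoring loses real methyltransferases, inspect them for large hinge motions and consider scoring the moving parts separately. Record hinge count, block lengths and rigid RMSD, and run the controls with identical settings. Real relatives should mostly retain one large core, whereas chance matches tend to need several short pieces.

Inspect any negatives that still score well rigidly, because Rossmann-like cores occur under several different fold labels. For those, use profile comparison with HHsearch and conservation of the SAM-binding site to decide.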